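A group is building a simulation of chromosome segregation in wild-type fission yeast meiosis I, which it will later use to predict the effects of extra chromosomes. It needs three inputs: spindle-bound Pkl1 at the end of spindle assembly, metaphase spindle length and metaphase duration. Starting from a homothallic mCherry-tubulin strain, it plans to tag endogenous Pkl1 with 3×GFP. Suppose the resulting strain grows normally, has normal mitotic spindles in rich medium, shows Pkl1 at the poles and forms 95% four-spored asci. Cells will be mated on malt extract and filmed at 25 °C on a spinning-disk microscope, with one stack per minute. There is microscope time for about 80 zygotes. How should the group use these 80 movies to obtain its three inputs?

Look first at what each measurement requires. Spindle-bound Pkl1 needs the GFP tag, but metaphase length and duration need only mCherry-tubulin, which the parent strain already carries. Both can be read from the plateau between spindle assembly and anaphase elongation.

Could the imaging mislead us? One stack per minute is adequate for a phase lasting many minutes, and modest spinning-disk illumination should be tolerable. Malt extract and 25 °C are ordinary mating conditions. Meiosis I is also easy to recognize, because it has one spindle where meiosis II has two.

Now ask whether the tagged strain is really wild type. Pkl1 is a kinesin-14 that helps organize spindle poles and opposes outward forces, and three GFPs could alter its activity. Normal growth offers little reassurance, because cells grow well without Pkl1 altogether. Localization shows that the protein reaches the poles, but not that it works there. Normal mitotic spindles count for something, yet meiosis I holds paired homologs under tension for longer, with a potentially different force balance. Finally, four spores can form even when spindle length or timing has shifted.

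So the checks leave open a change in precisely the quantities being measured. Filming eighty tagged zygotes would narrow the error bars without revealing that bias, which would then enter every prediction about extra chromosomes. Halving the sample widens those error bars by only about forty percent, and requires no new strain.

I would film forty zygotes of the untagged parent and forty of the tagged strain, interleaved under identical illumination. Take metaphase length and duration from the parent, and Pkl1 signal at the end of assembly from the tagged cells. As the one check, compare length and duration between the strains, treating the Pkl1 value as provisional if they differ appreciably. A tag effect is only a risk here, but I am confident that this division is worth its small cost in precision.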